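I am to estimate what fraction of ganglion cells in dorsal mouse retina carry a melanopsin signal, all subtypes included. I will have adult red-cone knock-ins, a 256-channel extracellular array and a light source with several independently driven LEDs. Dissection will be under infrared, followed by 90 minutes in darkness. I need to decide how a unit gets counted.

Bleaching is what everyone will ask about, but infrared dissection and the long dark adaptation cover that.

I am less comfortable that I want to count cells with a current, and can only see spikes. Whenever detection needs a further step, real positives that fall short of it get filed with the negatives. The copper pump ATP7A stains visibly in fibroblasts only when gathered in the Golgi, so a normal amount spread around the cell looks like none.

If I simply blocked synapses and gave 10 s steps, melanopsin would have to reach spike threshold alone. In weak subtypes it probably just modifies synaptic firing. I could report about 2% where anatomy suggests 5%, having probably counted mainly M1 cells. Other labs get mixed results, so I should find out whether my preparation has this gap.

I'll start drug-free, with melanopsin-high and melanopsin-low spectra matched for both cone opsins, even the low one saturating rods. I'll interleave ten 10 s steps of each, 80 s apart. A unit passes if the high spectrum raises firing in the last 5 s (p < 0.0025) with no equivalent rise in the first 0.5 s. Blockade comes afterwards. I'll tabulate the yields separately, estimate false positives in melanopsin knockouts, and count a pass on either test, since requiring both could discard nearly everything.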